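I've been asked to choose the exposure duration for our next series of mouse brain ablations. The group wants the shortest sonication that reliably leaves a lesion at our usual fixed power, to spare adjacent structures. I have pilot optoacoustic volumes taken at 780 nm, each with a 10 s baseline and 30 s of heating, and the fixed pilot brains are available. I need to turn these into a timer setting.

The setting depends on dating coagulation correctly. If I wait for the strongest signal anywhere in the image, I may be following the warm rim and will overtreat. The core can already be dimming by then, probably because coagulated brain scatters away its illumination.

So I want the moment the center turns downward under power. I'll compute fractional change from each voxel's baseline median, remove traces that fall from the beginning, and pool the rest in ellipsoidal shells about 0.4 mm thick, matched to the focus. The innermost reversal gives probable onset. Fitting A(1 − exp(−t/τ)) to heating frames alone will show how far damage reached: I'll require a rise above noise, an interruption and R² under 0.95.

My candidate duration will sit a little beyond the latest pilot onset. However, this timing hasn't been independently validated, and other groups' findings are inconsistent. I'll check that untreated regions stay flat, calibrate against the fixed brains, and confirm by histology that the shorter exposure really leaves a lesion.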